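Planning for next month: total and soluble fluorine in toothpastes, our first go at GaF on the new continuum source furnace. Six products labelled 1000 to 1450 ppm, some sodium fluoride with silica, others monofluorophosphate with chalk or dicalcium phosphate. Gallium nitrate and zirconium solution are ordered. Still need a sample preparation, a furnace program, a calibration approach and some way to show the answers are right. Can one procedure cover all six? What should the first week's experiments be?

Yes, one procedure should cover all six, using a whole slurry for total fluorine and its supernatant for soluble fluorine. GaF responds to both fluoride and monofluorophosphate (MFP), though you need to confirm equal response.

Discard the first few centimetres of paste, then disperse 100 mg in 10 mL of water in a plastic tube, in triplicate. For total fluorine, sample while mixing and dilute a further hundredfold, giving 100 to 145 µg/L. Remix before each injection. For soluble fluorine, centrifuge the first slurry at about 3000 g for ten minutes and dilute the supernatant likewise. Keep extraction time and ratio fixed, because extra water dissolves calcium-bound fluoride.

Use 211.248 nm and a zirconium-coated tube, starting with 10 µL of sample and 10 µL of 10 g/L gallium. Dry slowly from 80 to 120 °C, pyrolyse at 550 °C, form the molecule at 1300 °C and clean at 2450 °C. Hotter formation increases phosphate's spectral overlap and lets calcium lower the signal, probably by forming CaF. Calibrate with sodium fluoride from 0 to 200 µg/L, diluting further if the curve bends. Order sodium MFP and TISAB now.

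On day one, coat the tube and check blanks and linearity. On day two, vary pyrolysis from 400 to 800 °C and formation from 1000 to 1600 °C, using a standard and both paste types. Choose a formation temperature just above where the signal peaks, which may shift with slurries, MFP or your modifiers. On day three, compare fluoride and MFP standards, then standard addition slopes for each abrasive. If slopes differ from aqueous by over 10%, dilute more or calibrate by additions. Run all six on day four and repeat from fresh weighings on day five, aiming for 90 to 110% spike recovery and about 5% precision.

For independent evidence, check the soluble results by electrode. Hydrolyse MFP with an equal volume of 2 M HCl for an hour at 45 °C, neutralise and add TISAB. Keep those solutions out of the furnace, since chloride suppresses GaF. Totals should be near the label, but low soluble values in the calcium pastes can be real.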